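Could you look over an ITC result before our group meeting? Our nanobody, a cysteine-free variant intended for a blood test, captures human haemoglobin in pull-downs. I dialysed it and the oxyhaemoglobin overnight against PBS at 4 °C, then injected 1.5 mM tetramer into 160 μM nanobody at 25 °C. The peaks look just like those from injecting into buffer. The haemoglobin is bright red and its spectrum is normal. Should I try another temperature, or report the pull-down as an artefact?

Do neither yet, because this run is inconclusive. Overnight dialysis of oxyhaemoglobin above about 1 mM tetramer without reductant can abolish binding, even in the cold. The likely cause is autoxidation, which produces superoxide and peroxide that damage surface residues. Your spectrum reports on the haem and cannot exclude that damage. Here is what I would do.

1. Start with fresh samples of both proteins, since adding reductant now may not repair them. Keep the old haemoglobin for comparison.
2. Dialyse both overnight at 4 °C against excess PBS containing fresh 1 mM β-mercaptoethanol, which is 70 μL of neat liquid per litre. This is the essential change. Save the dialysate for dilutions and blanks.
3. Inject about 1.3 mM tetramer (5.2 mM haem) in 2 μL steps into 130–200 μM nanobody at 25 °C.
4. Subtract a full haemoglobin-into-dialysate titration, because tetramers dissociating on dilution give their own heat signal. One nanobody per αβ dimer would give a stoichiometry of 0.5.
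5. Cross-check with fresh proteins gel-filtered into the same buffer. Promptly inject 600–800 μM nanobody into 20–40 μM haemoglobin and subtract a nanobody-into-buffer blank. This can work without reductant, although nanobody solubility may prevent saturation. Expect only approximate agreement between directions.
6. Test a known binder against the old and protected haemoglobin. If it binds only the protected batch, handling was at fault.
7. If protected samples still give nothing, change the temperature in case the binding enthalpy is near zero. Confirm any negative by pull-down or NMR, since weak binding can disappear into the dissociation background.

The need for reductant is a qualitative observation from one receptor system, and oxidation was not measured directly, so step 6 is worth the material. Other reductants and EDTA have not been shown to substitute.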